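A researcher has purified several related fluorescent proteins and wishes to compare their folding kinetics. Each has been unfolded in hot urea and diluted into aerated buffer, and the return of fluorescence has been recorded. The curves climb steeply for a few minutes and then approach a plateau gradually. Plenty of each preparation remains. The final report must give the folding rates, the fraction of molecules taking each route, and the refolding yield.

**1. Why might the recovery curves alone give misleading folding parameters?**

Mature chromophores survive unfolding, so all recovery looks like folding. However, purified samples can apparently contain misfolded, immature molecules that refold and then mature, typically giving 10–20% of the rise. Including them lowers each folding fraction by that proportion. Mistaking their phase for proline-limited folding makes that rate about eightfold too low for GFP, while leaving it unfitted should drag the slow folding rate downward.

**2. What measurements are needed?**

Heat each protein for 10 minutes at 95 °C in 8 M urea with 1 mM DTT, and dilute 100-fold at 25 °C. Correct for bleaching with undenatured protein read alongside. Repeat with 5 mM dithionite during denaturation to reduce the chromophore, diluting into the same aerated buffer without dithionite. Fit this control to F = A[1 − exp(−kmat·t)]. Every variant needs its own control, because kmat spans roughly 0.01–0.1 min⁻¹. Follow both experiments for about five maturation half-times, initially reading at least every 25 seconds.

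**3. How are the results analyzed and reported?**

Fit the unreduced sample to F = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)] + A3[1 − exp(−k3·t)], with k3 free. For GFP, expect rates near 1.5, 0.15 and 0.02 min⁻¹. The first two conventionally represent routes with correct and incorrect proline isomers.

If k3 equals kmat within uncertainty, draw a separate branch from unfolded immature protein through folded dark protein to fluorescent protein. Give the folding fractions as A1/(A1 + A2) and A2/(A1 + A2), and the maturation share as A3/(A1 + A2 + A3). State whether the yield includes A3, which inflates it.

Discard an unsupported third term, and investigate aggregation or trapped intermediates if the rates disagree. When kmat approaches k2, fix k3 at kmat and treat the amplitudes as uncertain. The immature population is only inferred, so seek matches across variants and check whether removing oxygen suppresses the phase.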